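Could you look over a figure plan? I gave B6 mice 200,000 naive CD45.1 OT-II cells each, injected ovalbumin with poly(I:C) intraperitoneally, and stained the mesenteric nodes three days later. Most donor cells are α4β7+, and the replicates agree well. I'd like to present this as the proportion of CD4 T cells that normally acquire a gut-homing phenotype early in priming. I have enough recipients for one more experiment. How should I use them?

Use them to titrate the transfer, because your percentage is probably too high. You might expect competition for dendritic cells to suppress α4β7, but transferring 50,000–200,000 cells raises the day 3 fraction above that obtained with 5,000.

Give 5,000, 50,000 or 200,000 cells, immunize identically, and stain mesenteric nodes on days 3 and 5. For each day, calculate the high-dose minus the low-dose percentage, with a confidence interval. Expect the gap to close by day 5, so a late check alone would miss it. Base your figure on the 5,000-cell group.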